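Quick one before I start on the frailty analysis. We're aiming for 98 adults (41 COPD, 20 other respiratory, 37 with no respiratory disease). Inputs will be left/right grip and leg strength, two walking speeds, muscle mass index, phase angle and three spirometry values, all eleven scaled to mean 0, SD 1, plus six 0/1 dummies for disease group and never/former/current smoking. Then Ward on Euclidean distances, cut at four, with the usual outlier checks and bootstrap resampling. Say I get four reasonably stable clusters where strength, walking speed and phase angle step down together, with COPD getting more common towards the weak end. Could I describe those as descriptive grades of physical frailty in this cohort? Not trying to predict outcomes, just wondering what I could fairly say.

Picture one participant going through the visit. She grips, pushes, walks, blows hard into a spirometer and waits between stations. If she has COPD, she may start a walk still breathless, and her phase angle will shift a little with posture and fluid intake. But her muscle mass and underlying strength don't change over those minutes. With ordinary rests, and outside an exacerbation, you are measuring her usual condition, and passing fatigue is unlikely to lower strength, speed and phase angle together by a whole grade.

Once she becomes a row of data, could her labels place her more firmly than her body does? Your eleven scaled measures contribute a total variance of 11, while the unscaled dummies contribute about 0.64 for disease and at most 0.67 for smoking. That is roughly a tenth of the total. A different diagnosis adds 2 to her squared distance from someone else, against an average of 22 from the measurements. This could move borderline people, but the dummies would need several times that weight to dominate, and correlated physical measures reinforce one another along the gradient you describe.

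She also brings her sex and body size, which affect raw strength, muscle mass and lung volumes enough to shift her cluster. They explain walking speed much less well, so its parallel decline favours a real functional gradient. Showing the profiles by sex, with age alongside, will make that contribution clear.

So yes, with that result you could fairly call them descriptive grades of physical frailty in this cohort, ordered by strength, walking speed and phase angle. Present them as four divisions of what may be a continuum, without implying validated clinical stages. Report the rising COPD share as part of their makeup, since diagnosis and spirometry were inputs and it isn't independent confirmation.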